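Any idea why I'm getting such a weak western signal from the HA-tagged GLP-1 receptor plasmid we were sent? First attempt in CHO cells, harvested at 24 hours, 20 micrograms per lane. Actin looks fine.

My first suspect is sample preparation, since actin tolerates conditions that lose a GPCR. Extract for 30 to 60 minutes at 4 °C in RIPA or 1% DDM with protease inhibitors, then warm in sample buffer at 37 °C for 20 minutes without boiling. Signal at the top of the gel suggests aggregation, while signal in the lysis pellet means poor extraction. Glycosylation also spreads this receptor into a broad, fainter band.

Next comes low expression, as CHO cells often yield less than HEK293T. Transfect a GFP well alongside and compare 24 and 48 hours, starting with about 2.5 micrograms of DNA per well of a six-well plate. If few cells turn green, adjust the ratio of reagent to DNA.

Include a known HA-positive lysate too, because actin says nothing about your HA antibody. If that is also weak, try fresh antibody at around 1:1,000 overnight at 4 °C.

Meanwhile, sequence the plasmid and check where the tag sits. GLP-1R has a cleaved signal peptide, so an HA placed ahead of it is removed and needs moving to just after the cleavage site. A strong GLP-1 cAMP response with little HA signal would fit this.

If everything checks out, load a crude membrane fraction or try HEK293T cells.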